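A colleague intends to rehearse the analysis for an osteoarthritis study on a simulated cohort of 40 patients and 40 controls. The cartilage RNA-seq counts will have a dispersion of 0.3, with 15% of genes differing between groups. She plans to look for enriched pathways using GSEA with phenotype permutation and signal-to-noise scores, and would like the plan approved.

Read the dispersion setting first, because a large cohort alone does not justify permuting samples. In simulations at 0.01 or below, this form of GSEA flags many sets that have no excess of changed genes, and unweighted preranked GSEA becomes the better default. Those errors fade as dispersion climbs, and at her value of 0.3 they seldom or never appear. Forty people per group also provide far more label arrangements than she needs. She should go ahead as written, running 1,000 phenotype permutations and reporting sets at FDR < 0.05.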